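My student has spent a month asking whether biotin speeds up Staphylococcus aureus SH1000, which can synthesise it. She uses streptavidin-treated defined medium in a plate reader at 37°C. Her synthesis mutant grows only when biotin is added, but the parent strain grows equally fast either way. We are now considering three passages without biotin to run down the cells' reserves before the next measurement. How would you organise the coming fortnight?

Postpone the passages and move the assay to 30°C. The mutant shows that your medium and washing already work. The likelier explanation is that making biotin does not hold the parent back at its optimum. The value of a supplement changes with temperature, and at 30°C it may cut the doubling time by about a third.

1. Wash an overnight culture once and dilute it to OD600 0.0001 in treated medium, with either no biotin or 4 nM. Keep the mutant as a control.

2. Shake 500 µL per well in a 48-well plate, reading every 15 minutes.

3. Allow about 40 hours. To refine this, use lag + doubling time × log2(target OD/starting OD) for the slower culture.

4. Fit the exponential part of ln(blank-corrected OD) against time, and divide ln2 by the slope to obtain each doubling time.

Experience in other labs is mixed, so use the second week to check the result with fresh cultures at 30°C and 37°C. If neither shows a difference, try a temperature above the optimum before starving the cells or declaring no benefit.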